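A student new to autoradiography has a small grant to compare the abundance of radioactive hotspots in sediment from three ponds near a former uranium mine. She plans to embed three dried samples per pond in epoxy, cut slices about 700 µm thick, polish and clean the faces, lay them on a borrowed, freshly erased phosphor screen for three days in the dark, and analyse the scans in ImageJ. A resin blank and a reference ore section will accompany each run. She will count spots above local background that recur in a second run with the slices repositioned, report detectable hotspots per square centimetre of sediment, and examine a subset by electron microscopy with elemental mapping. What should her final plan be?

A 700 µm slice is much thicker than the range of alpha particles, while energetic beta particles from the uranium series can reach the screen from well below the face. Some spots will therefore probably be blurred or come from buried grains that electron microscopy cannot find. This would undermine a count of surface particles or a conversion to particles per volume, but detectable hotspots per square centimetre is a fair comparative measure when all slices are prepared alike. An occasional spot without a visible grain need not be false.

Screen defects, residual images and random noise could imitate hotspots, but they should not follow a slice to a new position. Erasure and the second run deal with them, while cleaning and the resin blank address contamination from preparation. The reference ore shows whether the screen and scanner respond similarly between runs. Natural zircon or monazite could give real spots unrelated to mining, although these still belong in the stated count, and elemental mapping should indicate how common they are.

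Weak grains may be missed in three days, especially against diffusely radioactive sediment, and crowded grains may merge. How much this matters cannot be known beforehand, but high background and crowding will be apparent in the scans, and she claims only what is detectable. Patchy sediment is probably the greater limit, since three samples per pond can reveal large differences but may leave modest ones unresolved.

She should carry out the plan as it stands, applying the same ImageJ rule above local background throughout and dividing recurring spots by the sediment area. Each sample supplies one value, however many slices it yields, and the ponds are compared on those three values apiece, with microscopy describing the kinds of grain responsible.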